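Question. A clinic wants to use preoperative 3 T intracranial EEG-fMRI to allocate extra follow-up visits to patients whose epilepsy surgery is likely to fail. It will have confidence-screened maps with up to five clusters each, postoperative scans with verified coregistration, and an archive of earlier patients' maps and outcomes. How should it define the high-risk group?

Model answer. Brain shift could misplace the cavity, but the alignment has been verified. The harder matter is that any risk category treats its members as alike, and a strong signal shrinks when uninformative cases are added. Similarly, a drug's contribution to tissue carbon monoxide can go undetected, probably lost in the gas naturally present.

Flagging every spared dominant peak would add patients with a weaker cluster resected, who often do well, to those with none resected. The flag would overstate the former's risk and understate the latter's, misdirecting visits.

The clinic should flag a map only when no significant cluster was resected. Partial overlap is indeterminate, leaving visits to clinical judgement, and even a resected peak does not justify reduced care. Because centres report mixed results, it should first check its archive, tabulating outcomes after at least a year for each category separately.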